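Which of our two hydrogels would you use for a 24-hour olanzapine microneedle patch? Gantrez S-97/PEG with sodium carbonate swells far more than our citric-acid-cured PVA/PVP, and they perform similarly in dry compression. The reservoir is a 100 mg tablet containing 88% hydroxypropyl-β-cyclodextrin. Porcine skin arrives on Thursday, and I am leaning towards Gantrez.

I would start with PVA/PVP. As tablets like yours dissolve, Gantrez/PEG needles can weaken and leave their ends embedded, while PVA/PVP tends to hold together. Dry compression misses this, and extra swelling doesn't guarantee extra delivery. Since the evidence is only qualitative, use Thursday's skin to test both gels under your tablet for the whole day. Include controls that swap cyclodextrin for glucose, to distinguish incompatibility from handling damage. Before wiping anything, look under magnification for blunted needles and matching fragments. Let permeation decide only between combinations that come out complete.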